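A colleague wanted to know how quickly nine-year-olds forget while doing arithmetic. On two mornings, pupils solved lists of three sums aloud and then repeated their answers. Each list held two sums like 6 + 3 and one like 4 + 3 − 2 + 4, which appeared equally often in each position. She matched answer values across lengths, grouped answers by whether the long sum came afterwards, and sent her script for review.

Comparing those groups is the usual analysis, but they differ in more than delay. Children tend to recall a multi-step sum's answer worse, even though solving it adds nothing to that answer's wait.

Consider position one. Every long-delay answer comes from a short sum, and every short-delay answer comes from the long sum. Forgetting is understated by roughly the long-sum cost times the difference in the groups' shares of long-sum answers, which here means the entire cost. Waiting could even look helpful. Neither rotating positions nor matching values prevents this.

She should score recall against each pupil's spoken answers and compare delays only at equal position and own length. That leaves short sums in position two, although even there a later long sum also means no earlier one.

Her next lists should therefore use all eight short and long patterns, counterbalanced across mornings. She can then fit logit(recall probability) = child + categorical position + session + b × own sum long + d × later long sums. The coefficient d estimates forgetting from time and interference together.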